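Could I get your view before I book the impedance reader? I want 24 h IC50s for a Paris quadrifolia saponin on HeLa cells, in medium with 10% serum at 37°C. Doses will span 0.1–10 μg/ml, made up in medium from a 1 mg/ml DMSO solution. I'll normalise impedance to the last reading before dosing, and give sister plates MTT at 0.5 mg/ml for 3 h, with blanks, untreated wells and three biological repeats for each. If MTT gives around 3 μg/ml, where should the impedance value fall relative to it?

Impedance responds to how much of the electrode is covered by attached cells with intact membranes, whereas MTT responds to their total reducing activity. Saponins permeabilise cholesterol-containing membranes and can trigger apoptosis, which lowers both signals. Rounding of living cells could lower impedance alone, but a large gap would require them to stay rounded and metabolically active for 24 h at well below the toxic dose. That is unlikely for a membrane-damaging compound with a typically steep dose response.

DMSO could also depress both signals, since it rises with dose and the controls are untreated. However, it is only 0.3% at 3 μg/ml, which HeLa cells generally tolerate well for a day. If the saponin were inert, the expected result would be a nearly flat curve with perhaps a modest dip at 1% DMSO, where an active saponin would already have removed most of the signal. Vehicle wells would confirm this, but the solvent should barely move the midpoint.

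The impedance IC50 should therefore fall close to the MTT value, around 3 μg/ml and roughly within twofold, with no dependable direction to the difference. Booking the reader is reasonable. Express the normalised 24 h index relative to control wells at the same time, and space the doses closely between 1 and 6 μg/ml.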